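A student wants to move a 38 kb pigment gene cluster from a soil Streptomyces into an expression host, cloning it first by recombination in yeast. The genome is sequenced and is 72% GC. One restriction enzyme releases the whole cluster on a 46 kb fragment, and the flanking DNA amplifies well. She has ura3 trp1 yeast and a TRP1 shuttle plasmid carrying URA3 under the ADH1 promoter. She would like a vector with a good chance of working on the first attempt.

**1. What determines which colonies appear?**

Yeast can circularize a linear vector either by recombining with the target or by joining the vector's own ends. Long homology helps capture, but without counter-selection most colonies still hold empty vector. Placing 50 bp hooks between the ADH1 promoter and URA3 lets 5-fluoroorotic acid (5-FOA) kill those cells, but such hooks may capture nothing. That gap tolerates only about 130 bp. No such limit applies outside the cassette.

**2. What should she build?**

She should put roughly 1 kb arms around the entire cassette:

backbone – left arm – pADH1 – cut site – URA3 – right arm – backbone

Reclosure restores URA3 expression and is lethal on 5-FOA. Capture replaces the cassette with the cluster, even though the arms lie back from the cut ends.

She first chooses boundaries that retain the full upstream regions of the outermost genes, since clipping an activator's promoter can silence the cluster. She amplifies an arm at each boundary, within the 46 kb fragment, preserving genomic order and orientation. She removes any stuffer between promoter and URA3 by overlap PCR, leaving a short linker with a site, such as PmeI, absent from arms and backbone. She then joins arms and cassette by overlap assembly into the backbone, stripped of its original cassette.

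**3. How does she recover and verify clones?**

She linearizes the vector and transforms spheroplasts with 0.1–0.2 µg of it plus 2–4 µg of digested genomic DNA, selecting without tryptophan on 1 mg/ml 5-FOA. However few colonies grow, she tests them by PCR for both ends and the middle of the cluster, then confirms recovered plasmids by digestion. If most are empty, she checks that the uncut construct makes yeast sensitive to 5-FOA. Evidence for this layout is limited, so only her own screen will establish her success rate.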